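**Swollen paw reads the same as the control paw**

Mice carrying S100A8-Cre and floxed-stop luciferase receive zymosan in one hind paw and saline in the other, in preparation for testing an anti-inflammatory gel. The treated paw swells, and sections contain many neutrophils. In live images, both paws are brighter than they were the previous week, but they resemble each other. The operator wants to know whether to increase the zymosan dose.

**Likely cause:** The reporter may lack contrast, since histology already confirms inflammation. Exposed skin can glow in this line without any stimulus, so plentiful neutrophils do not guarantee a visible difference. Brightening on both sides may just reflect variation between sessions.

**What to do:**

1. Keep the zymosan dose. Use one luciferin batch and a fixed delay, and average three or four exposures.
2. For each session, calculate (treated paw flux − control paw flux) / flux from a fixed patch of distant fur. Avoid relying on raw change from baseline.
3. If contrast is still absent, image tissue from both paws immediately after euthanasia, with the skin removed. A difference seen only then suggests masking.
4. Pilot LysM-Cre. Adopt it if the live index exceeds baseline and saline-only controls and follows flow cytometry over time.

**Limits:** The preference for LysM-Cre rests on sparse evidence from the eye and may not carry over to paws, so let contrast in the intact animal decide. LysM gives a relative myeloid signal, and the neutrophil fraction needs its own measurement.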